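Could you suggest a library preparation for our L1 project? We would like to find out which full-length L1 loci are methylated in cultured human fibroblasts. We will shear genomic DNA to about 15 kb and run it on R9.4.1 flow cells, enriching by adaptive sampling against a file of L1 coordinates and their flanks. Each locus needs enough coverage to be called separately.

A standard ligation library will do. Adapter fills most pores when amplified human cDNA is merely dephosphorylated before Cas9 cuts its repeats. That preparation needs terminal transferase and ddGTP to block 3′ ends beforehand, plus protease after cutting.

Your enrichment happens on the sequencer, with no phosphatase or Cas9 involved. Your fragments' existing ends must accept adapters, so blocking them would work against you.

Repair and dA-tail the sheared DNA, ligate adapters, clean up and load as the kit directs. Then start adaptive sampling with your L1 coordinates.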